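A transcription biologist would naturally assume that a mutant activator which fails on its isolated DNA site is inactive. Yet a mutant of the cancer protein EWS/FLI can barely work on a bare repeat and work fully on the natural promoter containing it, possibly because neighbouring factors help.

An immunologist might likewise expect a cytokine that binds one purified receptor chain poorly to bind cells poorly. It may bind them well, probably because a second chain anchors it. In both cases, the piece understates what happens in the whole. Now try a prediction.

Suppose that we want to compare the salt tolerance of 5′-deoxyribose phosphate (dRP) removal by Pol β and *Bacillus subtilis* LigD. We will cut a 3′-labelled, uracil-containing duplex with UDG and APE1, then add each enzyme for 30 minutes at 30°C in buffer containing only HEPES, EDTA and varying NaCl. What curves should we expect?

This mixture permits just one of an enzyme's several jobs. When surroundings are pared away, contacts that position the reactants can go with them. Our counterpart of the bare repeat or lone receptor chain is a dRP beside a one-nucleotide gap, and the absent neighbour is the upstream DNA end.

Analogy can't tell us which enzyme minds. It is a particular fact that Pol β acts at the gap, whereas this LigD needs it filled, probably to bring that end against the downstream duplex. Expect a curve for Pol β and essentially nothing for LigD, which you might misread as extreme salt sensitivity.

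So although the cleavage chemistry needs no metal, drop the EDTA and supply about 0.6 mM MnCl₂ with 10 µM templated nucleotide. Better still, since salt could also affect filling, run both series on a ready-filled nick with a dangling dRP.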